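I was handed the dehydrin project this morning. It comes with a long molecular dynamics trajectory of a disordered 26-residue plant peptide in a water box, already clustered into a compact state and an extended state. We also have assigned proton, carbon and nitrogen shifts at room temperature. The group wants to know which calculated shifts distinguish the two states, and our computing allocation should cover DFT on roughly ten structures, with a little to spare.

The solvent treatment will matter most. My instinct is to keep nearby waters, because amide proton shifts come out too low without them. But five frames per state would give me five accidental water arrangements, and their scatter could wipe out most of the separation. A steady offset disappears on subtraction, so I will use a continuum alone.

1. I will take each state's representative frame and its four nearest neighbors, within about 2 Å RMSD.
2. I will relax each with PM7 inside a frozen first water shell to hold its shape, then discard all the waters.
3. I will start with UCBShift-X, SPARTA+ and PPM. They cover fewer nuclei, but are cheap and may well separate the states better than DFT.
4. I will compute GIAO shieldings with ωB97X-D3/cc-pVDZ in COSMO (ε = 78.4). Trying other functionals is unlikely to improve separation. If the peptide is too big, each residue gets a capped fragment containing all residues within 4 Å.
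5. I will convert them using δ = σ(reference) − σ + δ(reference).
6. I will calculate S = |mean_A − mean_B| / √[(s_A² + s_B²)/2], using within-state standard deviations, and require S above 3.29. Three standard errors would be much looser, at about 1.9.
7. I will screen everything, because atom type will not identify the winners and changes in φ help only weakly.

Most nuclei will probably fail. I will inspect numerator and denominator separately, favor nuclei flagged by several methods, and distrust amides that swap a water hydrogen bond for an internal one, since their errors may not cancel. Our measured shifts average over the ensemble, so they serve only to reveal offsets.

The evidence is narrow, other labs' results are mixed, and cleaner separation does not prove accuracy. I will spend the spare time repeating a few fragments with waters to see whether the spread really grows.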